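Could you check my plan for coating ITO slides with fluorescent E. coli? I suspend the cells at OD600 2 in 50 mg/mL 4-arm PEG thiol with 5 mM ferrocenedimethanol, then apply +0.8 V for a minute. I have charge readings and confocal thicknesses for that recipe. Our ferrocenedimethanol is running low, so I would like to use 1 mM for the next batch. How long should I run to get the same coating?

Most people would extend the run until the charge matched, but expect very little gel that way. Below about 2 mM, charge accumulates with hardly any growth, even at your modest cell density. The cells probably reduce the oxidized mediator before it crosslinks thiols, so time helps only once oxidant delivery outpaces that loss.

Stay at 5 mM and prepare smaller batches. If you must dilute, test 0.5–5 mM for 10–120 s with cells present, plotting thickness against charge separately for each concentration. Choose one where thickness clearly climbs, then adjust time.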